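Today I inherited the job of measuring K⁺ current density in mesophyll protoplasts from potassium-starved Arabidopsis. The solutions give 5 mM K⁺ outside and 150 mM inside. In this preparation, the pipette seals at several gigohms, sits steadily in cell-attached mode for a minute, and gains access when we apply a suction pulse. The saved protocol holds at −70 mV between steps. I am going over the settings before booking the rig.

Is −70 mV a reasonable place to wait? Negative holding becomes a concern when leaf protoplasts slip into whole-cell mode without a gigaseal, since inward current then often builds until they die. That would call for resting them at 0 mV. Mine have a stable gigaseal first and open only when I apply suction, so I have no such reason to change. I'll keep −70 mV, let the pipette solution equilibrate, check access and holding current as always, and run the saved steps, dividing current by capacitance to get density.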